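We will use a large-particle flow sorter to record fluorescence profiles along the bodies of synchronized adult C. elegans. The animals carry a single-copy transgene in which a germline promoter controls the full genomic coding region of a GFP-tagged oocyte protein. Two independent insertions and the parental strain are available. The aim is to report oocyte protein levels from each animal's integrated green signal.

Integrated signal will not be assumed to come from oocytes. The retained introns could drive intestinal expression despite the germline promoter, possibly through GATA-factor sites, although this mechanism is untested.

We will run age-matched parental worms at identical settings, subtract their mean profile, and judge residuals against their variation. Because gut and gonad overlap in these profiles, we will also measure intestinal intensity by microscopy with the same controls. A GFP-specific gut excess in both insertions will count as probable expression. In that case, we will quantify oocytes from images instead.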